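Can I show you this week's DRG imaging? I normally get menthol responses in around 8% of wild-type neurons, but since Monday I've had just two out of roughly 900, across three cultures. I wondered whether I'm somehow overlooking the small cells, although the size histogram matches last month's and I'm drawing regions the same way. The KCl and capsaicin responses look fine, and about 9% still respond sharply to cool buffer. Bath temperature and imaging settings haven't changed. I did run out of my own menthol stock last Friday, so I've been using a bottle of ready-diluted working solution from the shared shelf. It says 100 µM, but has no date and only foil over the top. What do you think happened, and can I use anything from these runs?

My bet is that the shared bottle has little menthol left in it. Menthol is volatile, so a dilute solution under foil loses strength, and it can also disappear into plastic. The bottle could simply have been made up wrong, too. You'd expect about 70 responders from 900 cells, and your usual fraction still responds to cooling, so the TRPM8 neurons are almost certainly there. With the matching histogram, I wouldn't worry about missing small cells.

Make a fresh 100 mM stock from L-menthol crystals, which is 15.6 mg/mL in ethanol or DMSO, and keep tightly capped aliquots at −20°C. Dilute it 1:1000 on the day, preferably in glass, and keep the reservoir covered.

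On one coverslip, apply 0.1% vehicle, the shared solution, fresh menthol, cool buffer, capsaicin and finally KCl, washing for a few minutes between them. Run both menthol solutions through the same line, old first to avoid carryover. If the fresh one brings back roughly 8%, largely overlapping the cool responders, you have your answer. If both fail, check that line with dye for a blockage or stuck valve, then pipette menthol directly into the bath. If that fails too, try another lot of crystals.

You can keep the KCl, capsaicin, cooling and size data, with a note about the bottle. Anything recorded before the menthol step is unaffected. For later responses, compare amplitudes and cooling thresholds with last month's before pooling, since residual menthol could shift them. Exclude all this week's menthol results, including the two responders, because the dose is unknown. You can call the 9% cold-sensitive, but these runs can't classify cells as menthol-insensitive.

If you have spare coverslips at a comparable culture age, run them with fresh menthol today and you may save a dissection. Take the bottle off the shelf as well, and tell whoever else has been using it.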